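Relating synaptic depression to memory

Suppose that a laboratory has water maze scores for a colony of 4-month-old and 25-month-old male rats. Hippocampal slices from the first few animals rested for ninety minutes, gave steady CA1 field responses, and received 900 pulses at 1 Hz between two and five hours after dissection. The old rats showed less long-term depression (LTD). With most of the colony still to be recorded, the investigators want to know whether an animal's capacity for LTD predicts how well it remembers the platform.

The correlation requires an LTD value that characterizes the animal. A steady baseline does not guarantee this, because LTD at 1 Hz takes hours after slicing to become fully expressible, and longer in old tissue. Expect almost none before three hours. Around four hours, old slices may give half the adult amount or less, yet by six the gap can be small. Even with matched rest periods, early values could therefore correlate with memory simply because both vary with age.

Obtain the values as follows.

1. Record the moment of dissection as time zero.
2. Keep slices for at least five hours at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Calcium divided by magnesium should exceed 1.5, since equal concentrations delay and weaken LTD.
3. Submerge each slice in this solution at 25–28°C. Allow at least 10 minutes for settling and at least 10 for baseline.
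4. Begin the train 5–7 hours after dissection, balancing start times across ages and maze scores.
5. Compute percentage LTD as 100 × (1 − field EPSP slope 30–40 minutes after the train / baseline slope).

Before committing the colony, run a pilot and plot LTD against elapsed time for each age. Both curves must be flat in the chosen period. Test the age-by-time interaction with slices nested within rats, and verify that 80 µM D-APV blocks the depression, showing that it requires NMDA receptors.

Then relate each rat's mean plateau LTD to its maze score, allowing for age. Do not pool in the earlier recordings.

The timings rest on one laboratory's work, and nobody knows which period best represents the living brain. Because waiting could conceal a real impairment, a general conclusion about aging and memory needs the 3–5 and 5–7 hour results presented separately.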